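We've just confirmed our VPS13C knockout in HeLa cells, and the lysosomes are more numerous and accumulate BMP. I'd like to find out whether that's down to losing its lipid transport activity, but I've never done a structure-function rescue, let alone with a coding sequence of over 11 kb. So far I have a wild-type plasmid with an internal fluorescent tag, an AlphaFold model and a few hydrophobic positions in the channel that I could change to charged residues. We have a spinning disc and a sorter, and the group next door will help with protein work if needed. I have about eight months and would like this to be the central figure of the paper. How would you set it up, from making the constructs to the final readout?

I'd make stable, expression-matched rescue pools and use imaging as the main readout, confirmed by lipidomics. Establish wild-type rescue first, because everything depends on it. Try your existing plasmid transiently now, and check the phenotype in a second knockout clone.

Spend the first two months on constructs. The gene is too large for practical lentiviral delivery, so use a doxycycline-inducible piggyBac vector, or AAVS1 integration if expression proves too variable. Design two or three mutants, each with a band of inward-facing hydrophobic residues changed to charged ones, since single substitutions may not block such a wide channel. Add a VAB domain deletion to test the need for lysosome targeting. Swap in synthetic fragments, grow the plasmids in a stable strain at 30°C, and sequence every prep in full.

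In months three and four, select pools, sort for the same low fluorescence and titrate doxycycline towards endogenous expression by blot. Find the rescue time over roughly three to ten days, as stored lipid may clear slowly. Check that the channel mutants are full length and still reach ER-lysosome contacts. If recruitment is faint, 1 mM LLOMe for 15 to 30 minutes makes a useful separate test.

Use months five and six to compare parental, empty-vector knockout, wild-type and mutant cells. Measure LAMP1 puncta and BMP staining per cell with automated analysis in at least three independent experiments, treating each experiment as the replicate. Permeabilise with saponin to preserve BMP, and normalise it to lysosomal area too. Confirm by mass spectrometry, making sure that BMP is resolved from its isomer, phosphatidylglycerol.

Meanwhile, ask your neighbours to compare folding, liposome transfer and tethering for wild type and your best mutant. Channel mutations might also weaken tethering, which would itself lower transfer and which normal localisation doesn't exclude. Whether this happens in VPS13C is uncertain, so measure capture of fluorescent liposomes by membrane-coated beads at several protein concentrations, including none. An N-terminal fragment is a fallback for transfer if it contains the mutations and the wild-type version is active, but it can't establish tethering by the whole protein. Two properly localised mutants that fail to rescue, backed by a transfer defect with intact tethering, would make a strong central figure, and you'd have two months for repeats. If tethering is weakened or untested, say that the result is consistent with a need for transport but that a tethering defect isn't excluded.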